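Some budding yeast histone H3/H4 mutants grow differently as integrated library strains than when the same alleles are carried on plasmids in a new host. The differences run both ways. On plasmids, at least one loses its strong caffeine and hydroxyurea sensitivity and some lose milder sensitivities, while several others grow worse on formamide and even on plain rich medium. Taking either version's phenotype as the effect of the substitution risks building a project on something peculiar to that strain.

Which version is more accurate is unproven. Library stocks could have acquired extra mutations, but plasmid copy number or host background could also explain the differences. Some library stocks also reportedly give many dead spores when crossed to haploids. They may have become diploid, although this is unproven, and aneuploidy or rearrangements could also kill spores.

By default, confirm an allele as a freshly integrated copy before relying on its phenotype.

1. Start with a verified haploid whose HHT2-HHF2 locus, one of the two H3-H4 loci, has been replaced by a marker. Integrate mutant and wild-type cassettes carrying a different marker there, in parallel strains. Confirm by marker swap and flanking PCR, then cross in the deletion of HHT1-HHF1. This is a workable recipe that removes plasmid copy number as a variable.
2. Compare several independent, sequence-confirmed integrants with the matched wild type, and check that the phenotype segregates with the allele.
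3. If you want to use the library stock instead, first cross it to a known haploid of the same background lacking the same H3-H4 locus. Dissect about 10 to 20 tetrads beside a control cross, and spot-test mutant and wild-type segregants. If spore viability is normal and the phenotype follows the marked allele, use those segregants. If most spores die regardless of genotype, or the phenotype does not follow the allele, integrate afresh.

Strong sensitivities persist on plasmids for several alleles, so their loss is not the rule. At least one of these alleles also keeps its sensitivities when freshly integrated, along with slow growth that its library strain lacks. A different allele grows almost normally on a plasmid yet still shifts a transcription elongation factor along genes. For other alleles and libraries, allow for growth to change in either direction. Do not reject a phenotype on a plasmid retest alone, and attribute it to the substitution only when it follows the integrated allele.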